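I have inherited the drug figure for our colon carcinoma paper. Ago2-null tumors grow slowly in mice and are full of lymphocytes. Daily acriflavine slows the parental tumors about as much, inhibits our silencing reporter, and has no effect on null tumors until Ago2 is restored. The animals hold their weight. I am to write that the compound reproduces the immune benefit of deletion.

The mice bearing null tumors have untouched leukocytes, whereas the dosed mice have leukocytes exposed to a topoisomerase inhibitor. None of our controls addresses that. Acriflavine could halve infiltration and still slow growth without T or B cells. Findings vary between labs, so I need our own answer. I will count CD45+ cells per milligram around treatment day five and repeat both growth comparisons in normal and Rag2-deficient mice. I can write that sentence only if drug and deletion move infiltration the same way and share the same dependence on adaptive immunity.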